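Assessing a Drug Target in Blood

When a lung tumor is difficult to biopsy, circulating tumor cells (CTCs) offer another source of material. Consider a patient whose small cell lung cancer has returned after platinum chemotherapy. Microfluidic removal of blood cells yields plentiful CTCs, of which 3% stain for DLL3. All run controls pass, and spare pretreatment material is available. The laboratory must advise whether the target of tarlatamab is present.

Interpretation begins by comparing binding sites. Tarlatamab recognizes the extracellular domain of DLL3, but some diagnostic antibodies recognize the cytoplasmic tail. A tumor that splices the tail differently can apparently stain negative yet respond to treatment. Control lines have their own splicing patterns and give no warning.

Calculate the score as DLL3-positive CTCs divided by all CTCs, including DLL3-only cells without leukocyte markers, and set background with healthy donor blood. Scores below the provisional 25% cutoff are generally unfavorable. When a tail antibody leaves abundant cells unstained, take three further steps.

1. Report "cytoplasmic epitope not detected" for those cells, and state that drug binding is undetermined.
2. Apply a validated extracellular antibody to another aliquot, ideally without permeabilization.
3. Amplify and sequence the tail-encoding region of the RNA beside a control that stains positive.

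An extracellular signal accompanied by altered splicing points to a missed target. Absence of both signals with scant RNA points to low expression. This scheme lacks clinical validation, and the frequency of such variants is unknown. The tail stain alone should never bar treatment.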